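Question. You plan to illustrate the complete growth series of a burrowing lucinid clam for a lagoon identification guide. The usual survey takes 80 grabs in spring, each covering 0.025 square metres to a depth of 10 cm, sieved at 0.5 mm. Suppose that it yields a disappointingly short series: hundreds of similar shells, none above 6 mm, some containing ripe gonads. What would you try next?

Model answer. All the observations come through one kind of instrument. Repetition averages away chance errors, but anything the instrument cannot register stays missing every time. In conventional optical scans of the eye, intact tissue can look like a gap in slice after slice, because collagen alters the light's polarization to a state that goes undetected.

The grabs correspond to the slices, and the absence of large clams to the gap. Their combined 2 square metres give a 95% upper density limit of about 3/2, or 1.5 large clams per square metre. Patchiness weakens even that, and it says nothing about sediment below 10 cm. The guide might thus depict half-grown shells as final.

In the deep-sea thyasirid clams, hundreds of small specimens, even ripe ones, do not establish full-grown size or shape. For this lucinid that is a suspicion, which more shallow grabs would do little to test. I would excavate broad, deep plots, sieve the layers separately, and connect any larger shells to the series by DNA or larval shell. The same ceiling there would support a small species. Until then, I would caption the plate "to 6 mm in grab samples, full-grown size and form unconfirmed".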